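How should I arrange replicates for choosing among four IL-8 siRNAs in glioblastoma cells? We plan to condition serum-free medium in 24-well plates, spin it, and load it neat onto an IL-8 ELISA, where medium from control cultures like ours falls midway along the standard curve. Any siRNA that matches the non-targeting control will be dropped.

**Best answer:** You'll be rejecting reagents for making no difference at a single dose, so consider whether your readout has room to fall. One that has topped out gives unequal inputs equal scores. A poorly colonising Borrelia mutant, for example, can match its parent in immunodeficient mice, probably because both approach a limit on bacterial load.

Neat glioblastoma medium can likewise hide a good knockdown when applied to endothelial cells, probably because the remaining IL-8 and other factors still saturate their response. But that requires a saturated detector. Yours measures IL-8 itself, with controls in the middle of its range, so substantial depletion will lower the reading.

Go ahead with neat medium. Run three independent transfections, each containing all four siRNAs and the control, with duplicate ELISA wells. Average the duplicates, express each concentration relative to its own control, and keep the siRNAs that consistently deplete best.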